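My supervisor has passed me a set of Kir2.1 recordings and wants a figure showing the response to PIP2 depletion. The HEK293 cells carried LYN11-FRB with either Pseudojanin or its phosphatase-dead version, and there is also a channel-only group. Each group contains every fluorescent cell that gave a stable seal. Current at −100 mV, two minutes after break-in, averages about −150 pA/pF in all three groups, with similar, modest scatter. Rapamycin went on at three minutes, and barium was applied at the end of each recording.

The standard analysis divides each cell's current after rapamycin by its current before, and its weakness is that it misses anything the enzyme did beforehand. Pseudojanin is active without recruitment, and with its anchor it can leave a channel as sensitive as KCNQ1/KCNE1 almost silent. That doesn't happen in every lab or with every channel, so it has to be judged from one's own recordings.

If it had happened here, the active-enzyme cells would have started with a lower current density. They started level with both the dead-enzyme and channel-only cells. Those readings were taken at the same time after break-in, and nobody removed cells for having small currents. The baseline is intact, so I can use the standard analysis with the files I have.

1. I'll read the current at −100 mV from every sweep and subtract what remains in barium, to isolate Kir2.1 from leak.
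2. For each cell, I'll average the last 30 seconds before rapamycin to get its starting value.
3. I'll choose one window after the response has settled and before barium, and use that same window for every cell.
4. I'll calculate each after/before ratio and express inhibition as one minus that ratio.
5. I'll compare the active-enzyme ratios with those from the dead-enzyme cells over the same interval. That accounts for rundown and for any effect of rapamycin itself.
6. I'll plot the normalised time courses beside the individual ratios, and give the difference between groups with a confidence interval, counting cells rather than sweeps.

The legend will list the starting densities and describe the result as the acute response to Pseudojanin recruitment. Since the enzyme removes PI4P as well as PIP2, I'll mention both, and I won't present the size of the response as a binding affinity. I can start on the figure this afternoon.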